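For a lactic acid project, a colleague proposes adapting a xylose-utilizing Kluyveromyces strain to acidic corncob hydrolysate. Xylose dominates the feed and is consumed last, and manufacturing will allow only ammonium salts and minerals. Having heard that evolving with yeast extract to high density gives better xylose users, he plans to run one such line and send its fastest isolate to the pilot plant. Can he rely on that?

Ordinarily one would passage in the manufacturing medium, but that can deliver tolerance while wasting most of the sugar. Engineered Saccharomyces evolved in acidic sulfite liquor with urea and minerals can leave its xylose almost untouched, and adding extract afterwards is no cure.

In that system the remedy works for some lines, which consume xylose even on the cheap supplement, after a longer lag. Others grow poorly once the extract is withdrawn. A single line is therefore a gamble even there, and applying the idea to Kluyveromyces on corncobs is an extrapolation.

He should first grow the parent at its highest tolerated hydrolysate strength with each supplement and assay xylose at transfer time. If the ammonium cultures exhaust it, and still do as strength increases, he can skip the extract. If they do not, he should include several lines with 10 g/L yeast extract, each reaching an OD600 of about 20 or more before transfer. He should then screen all lines in concentrated hydrolysate with the manufacturing supplement, noting final density as well as lag, and send the isolate that uses the most xylose there at process pH.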